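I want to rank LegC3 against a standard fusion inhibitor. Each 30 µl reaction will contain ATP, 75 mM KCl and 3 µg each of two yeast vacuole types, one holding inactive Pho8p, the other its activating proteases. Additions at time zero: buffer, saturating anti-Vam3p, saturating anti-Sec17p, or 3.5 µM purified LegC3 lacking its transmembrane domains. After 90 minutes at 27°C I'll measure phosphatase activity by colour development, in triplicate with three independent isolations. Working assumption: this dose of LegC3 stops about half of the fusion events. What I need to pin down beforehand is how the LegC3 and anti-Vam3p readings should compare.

Colour appears only when fusion brings the proteases into the same lumen as inactive Pho8p, so signal above background tracks content mixing. Saturating anti-Vam3p blocks the vacuolar SNARE needed for fusion and should take the reading close to background. Anti-Sec17p blocks the earlier priming step and, added at time zero, should give a similar floor.

Could LegC3 lower the colour by inhibiting Pho8p or its proteases? Activation takes place inside sealed vacuoles, and a soluble protein added outside has no evident way in. It could meet the phosphatase once detergent opens the membranes for development, but by then activation has occurred and the reaction is diluted many times into assay buffer. It would have to be a potent phosphatase inhibitor as well, and nothing here suggests that. The reading should therefore follow fusion.

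I will normalise each isolation to its own buffer control, average the triplicates and compare across the three isolations. If the antibody floor were, for illustration, 10% of the raw buffer reading, LegC3 would read about 55%. The ranking will describe these doses, since one LegC3 concentration cannot establish its maximum effect.

After background subtraction, I expect buffer at 100%, LegC3 at about 50% and both antibodies near zero. LegC3 should give clearly more colour than anti-Vam3p, with about half as much inhibition.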